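To bring Syrian hamsters into hibernation within weeks, physiologists acclimate them to cold and then, with ethical approval, reduce their food. Well-fed animals can stay active for months, so a short study without the shortage may miss the ability altogether.

Likewise, a peptide that unhooks a sodium channel from its anchor seems inert in resting sensory neurons, yet lowers conductance in sensitised ones, probably because anchoring protects newly delivered channels. In both cases, an undemanding test conceals a real capacity.

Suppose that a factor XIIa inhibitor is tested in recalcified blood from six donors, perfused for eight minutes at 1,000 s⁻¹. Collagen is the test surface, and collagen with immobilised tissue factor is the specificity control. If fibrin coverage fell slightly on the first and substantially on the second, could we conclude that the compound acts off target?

The designated test surface is the quiet condition, in which any contribution tends to look small. Like the fed hamster or resting neuron, blood on collagen alone does little in the time allowed. Tissue factor supplies the challenge, so rejecting the compound could mean rejecting it for working.

The conclusion would not follow. Fibrin formation on immobilised tissue factor can remain partly dependent on factor XIIa, and inhibition can remove more fibrin there than on collagen alone. The analogies do not supply a mechanism, and laboratories report mixed results, so check locally. Treat collagen with about 500 pM tissue factor as a primary test surface, titrated to give vehicle fibrin mainly at four to eight minutes. Include corn trypsin inhibitor at 40 µg/mL from collection, and report baselines with absolute reductions. If this reference blocker gives the same pattern, the pattern is no evidence against specificity.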